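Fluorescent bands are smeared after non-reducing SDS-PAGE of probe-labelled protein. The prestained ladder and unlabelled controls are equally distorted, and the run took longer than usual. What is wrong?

The likeliest problem is the running buffer or the gel. A distorted ladder clears your probe and the non-reducing conditions, and the slow run points to wrong buffer composition or a poor circuit.

- The buffer may be overused, wrongly diluted or mismatched to the gel. Make it fresh, using MES or MOPS for Bis-Tris gels, or 25 mM Tris, 192 mM glycine and 0.1% SDS for Tris-glycine gels. Don't adjust the pH, because the added ions slow migration and spoil stacking.
- The inner chamber may be leaking. Reseat the gel, fill that chamber alone and watch the level for five minutes. Check that any tape is off the bottom of the cassette.
- The gel may be old or badly polymerised. Use an in-date precast, or recast with fresh APS and gel buffers.

Before using more labelled sample, run the ladder and an unlabelled control in fresh buffer on a gel from the same batch. At your usual voltage, high starting current suggests concentrated or salty buffer, while low current suggests dilute buffer, a leak or poor contact. If it still smears, change the gel batch, then borrow another tank and power supply.

Once the ladder is sharp, rerun your samples and scan before Coomassie staining, which can quench fluorescence.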